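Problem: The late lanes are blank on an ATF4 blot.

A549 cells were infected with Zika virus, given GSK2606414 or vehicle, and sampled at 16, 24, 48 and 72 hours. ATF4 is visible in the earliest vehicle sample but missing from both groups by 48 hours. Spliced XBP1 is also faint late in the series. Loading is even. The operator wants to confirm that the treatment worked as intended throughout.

Downstream markers fade during this infection even though the sensors remain phosphorylated, so blank lanes cannot demonstrate inhibition. Reprobe every harvest for PERK, phospho-IRE1α and total IRE1α. Loss of PERK's slower band confirms the block. Next, compare the phosphorylated-to-total IRE1α ratio against time-matched vehicle. Expect no change at 24 hours and a partial decrease at 48 and 72, which titration may well fail to separate from PERK inhibition. This expectation rests on one cell line and strain, so verify it in three or more independent experiments. Wherever both sensors are affected, report both.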